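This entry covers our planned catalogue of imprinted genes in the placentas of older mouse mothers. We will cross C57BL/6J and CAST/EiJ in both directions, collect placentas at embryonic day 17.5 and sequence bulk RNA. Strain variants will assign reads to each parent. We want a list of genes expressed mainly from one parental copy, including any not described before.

Maternal cells in a placenta carry only the mother's alleles, so their RNA resembles imprinting in both cross directions. Correction against bulk maternal tissue removes most of this bias. In late mouse placenta, however, strong maternal bias remains in some genes expressed by maternal cells near invasive trophoblast. Step 6 therefore matters most.

1. Set X-linked genes apart, because paternal X silencing makes their maternal bias expected.
2. Score each gene as the CAST allele fraction with a CAST mother minus that with a CAST father. This separates parent from strain, giving −1 for paternal and 1 for maternal expression.
3. Subtract c × r to remove general contamination. Estimate c, the contaminating fraction, from genes expected to be expressed 1:1. The gene's maternal-to-fetal expression ratio, r, comes from genotype-matched tissues.
4. Filter out weak calls. One workable recipe requires absolute bias of at least 0.4 and Bonferroni-adjusted P < 0.01 in at least two of three cross types, so add two strain pairings to use it. Exclude genes with r above 3. Novel maternal calls must also lack blood enrichment and exceed 0.7 at the highest c. Doubtful genes still get through.
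5. Compare the parental split of novel and validated autosomal calls, since validated genes divide evenly. Look up each novel maternal gene in a stage-matched spatial or single-cell atlas. Balanced calls absent from maternal cells can enter ordinary validation.
6. If novel calls are nearly all maternal or appear in maternal interface cells, list those maternal candidates separately as unresolved and omit them from imprinting analyses. Contamination is the likely cause, though you may lose some real imprinted genes.

For an important candidate, try measuring allelic bias in purified trophoblast or after embryo transfer to a genetically distinguishable host. Admit it to the catalogue only if its fetal transcripts stay biased.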